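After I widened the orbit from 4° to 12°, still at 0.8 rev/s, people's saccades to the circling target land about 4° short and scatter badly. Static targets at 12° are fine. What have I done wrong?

Most likely you have just made the target too fast. Keeping 0.8 rev/s while tripling the radius took its speed along the path from about 20°/s to 60°/s. Saccades to a circling target land increasingly inside the orbit and scatter more as it speeds up, even when it is easy to follow with attention. A 4° shortfall is about what I'd expect here. The cause seems to lie in saccade programming, so don't read it as perceived position. Your good static results largely clear calibration and eccentricity.

I would drop to 0.27 rev/s at 12°, which restores the original speed and should give a gain (amplitude divided by radius) near 0.85. For other radii, use rate = 20/(2π × radius). Scaling by path speed is only approximate, so interleave static, 0.15, 0.27, 0.5 and 0.8 rev/s targets for a couple of observers, with about 30 trials each. Blank the target at saccade onset to limit adaptation, keep the short saccades, and choose the fastest rate with acceptable gain. Expect somewhat more scatter than at 4° regardless, since bigger saccades are more variable.

Check the analysis too, because it can exaggerate the shortfall. Averaging x and y across endpoints spread around an arc pulls the mean inside the circle, even if every saccade lands on it. Calculate radial and angular error for each trial, relative to the target at saccade landing. If individual radii are near 12°, the inward bias comes from averaging. If they are near 8°, the undershoot is real. If they trail along the ring, 4° amounts to about 67 ms, which could include display delay as well as the observer's lag. Also make sure your detector ends the saccade properly and doesn't merge it with the pursuit or correction that follows.

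The display is a less likely contributor. At 60 Hz the dot now jumps 1° per frame, so a small one can look like a string of dots. Use 120 Hz or more if you can, and log dropped frames.

If you need the same rotation rate at every radius, use about 0.25 rev/s throughout. If 0.8 rev/s is essential, stay near 4°, or use a perceptual report with fixation maintained. A longer preview won't cure the undershoot.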